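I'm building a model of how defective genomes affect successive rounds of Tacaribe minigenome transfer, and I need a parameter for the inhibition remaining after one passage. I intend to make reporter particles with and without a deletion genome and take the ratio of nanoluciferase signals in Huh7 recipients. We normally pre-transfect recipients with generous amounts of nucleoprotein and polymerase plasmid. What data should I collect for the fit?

Collect the ratio from untransfected recipients, running your usual ones alongside. In this system, overexpressed nucleoprotein and polymerase largely mask the inhibition despite reduced minigenome in the supernatant, which would pull your estimate toward no effect.

Expect much less light. Confirm that deletion-free supernatant, neat and at 1:3, 1:10 and 1:30, gives signals that follow dilution and clearly exceed both freshly washed wells and a polymerase-free producer control. If so, fit the untransfected ratio as a single parameter covering reduced delivery and any continuing interference.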